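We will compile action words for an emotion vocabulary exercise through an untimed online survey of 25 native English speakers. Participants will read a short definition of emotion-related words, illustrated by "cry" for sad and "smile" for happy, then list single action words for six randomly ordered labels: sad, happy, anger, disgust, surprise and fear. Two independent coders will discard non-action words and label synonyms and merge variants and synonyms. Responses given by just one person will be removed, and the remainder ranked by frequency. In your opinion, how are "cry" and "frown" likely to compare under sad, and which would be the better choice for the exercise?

Let's follow each word from a participant's head to our final ranking. Someone reads the instructions, sees "cry" paired with sad, and later meets that label. We have supplied one of our own answers, so some mentions could be echoes, while a few people might withhold it because it was the example. For echoing to reverse our choice, "frown" would have to be the stronger associate without prompting. That is unlikely, because crying is the prototypical action of sadness in English, which is why it makes such a natural example. People can also list several words without a time limit, so writing "cry" need not displace "frown".

Next we pass the lists to the coders. Both words are actions, and neither is a synonym of sad, so both survive. Merging brings "crying" and probably "weep" and "sob" into "cry", whereas "frown" collects fewer variants. That could widen the gap, especially if we counted one person three times, so we should count each merged word once per participant per label. Even then, "cry" should lead comfortably. Removing responses given by only one person is unlikely to touch either word.

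Finally, we can look at where else each word lands. "Frown" also conveys displeasure and disapproval, so we can expect some mentions under anger and disgust. "Cry" may turn up under fear or happy, but sadness should remain its clear home.

We should therefore expect "cry" to rank first under sad, probably listed by most of the 25, with "frown" a recurring but less frequent response. "Cry" is the better choice for the exercise. We just shouldn't present its exact frequency or winning margin as an unprompted norm, since that would require an example drawn from outside our six emotions.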